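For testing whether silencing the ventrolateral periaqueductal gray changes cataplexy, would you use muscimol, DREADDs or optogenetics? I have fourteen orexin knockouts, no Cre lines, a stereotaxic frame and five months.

I'd use DREADDs, which need no Cre line and give hours of untethered inhibition. Inject AAV-hSyn-hM4Di-mCherry bilaterally, about 100 nl per side, into eight mice, and mCherry alone into six. After four weeks, compare deschloroclozapine (0.1 mg/kg intraperitoneally) with vehicle at lights off, twice each in counterbalanced order. Including histology, allow three to four months.

- Muscimol is better if virus approval would be slow, or as a fallback, but it needs cannulas and can spread into neighboring areas. Cannulation and infusion may themselves suppress cataplexy and hide a decrease, so check vehicle counts against presurgery counts first.
- Optogenetics is better for asking whether inhibition triggers episodes within seconds, but adds equipment and tethering.

Record EEG and EMG with video, because inhibiting this region increases REM sleep, which can look like cataplexy. Skip chocolate initially, since cataplexy may rise and you'll want room to see that.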